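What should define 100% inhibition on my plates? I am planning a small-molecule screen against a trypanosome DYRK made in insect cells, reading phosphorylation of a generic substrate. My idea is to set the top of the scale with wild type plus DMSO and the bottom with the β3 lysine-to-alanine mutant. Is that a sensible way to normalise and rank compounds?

A lysine-mutant well can contain substantial kinase activity. With one divergent Trypanosoma brucei DYRK immunoprecipitated from insect cells, it gives about half the wild-type level. That mutant even acts dominantly in parasites, resembling a knockout, although several mutants with far less activity do not. Neither the substitution nor the phenotype can certify your zero.

If your mutant were similarly active, your window would halve, and a compound giving 50% inhibition would score about 100%.

Run a pilot plate containing wild type, mutant and mock-purified material. Equalise the enzymes by western blot, use your screening ATP concentration and read during the linear phase. If wild type is strong and the mutant is about level with mock, your design is fine. If the mutant is much higher than mock, remake it and add catalytic-aspartate and activation-loop variants. Should they all read high, work on the purification.

Then calculate percent inhibition as 100 × (wild type − compound well) / (wild type − low control). Fill the low-control wells with a well-expressed mutant that your pilot puts at background.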